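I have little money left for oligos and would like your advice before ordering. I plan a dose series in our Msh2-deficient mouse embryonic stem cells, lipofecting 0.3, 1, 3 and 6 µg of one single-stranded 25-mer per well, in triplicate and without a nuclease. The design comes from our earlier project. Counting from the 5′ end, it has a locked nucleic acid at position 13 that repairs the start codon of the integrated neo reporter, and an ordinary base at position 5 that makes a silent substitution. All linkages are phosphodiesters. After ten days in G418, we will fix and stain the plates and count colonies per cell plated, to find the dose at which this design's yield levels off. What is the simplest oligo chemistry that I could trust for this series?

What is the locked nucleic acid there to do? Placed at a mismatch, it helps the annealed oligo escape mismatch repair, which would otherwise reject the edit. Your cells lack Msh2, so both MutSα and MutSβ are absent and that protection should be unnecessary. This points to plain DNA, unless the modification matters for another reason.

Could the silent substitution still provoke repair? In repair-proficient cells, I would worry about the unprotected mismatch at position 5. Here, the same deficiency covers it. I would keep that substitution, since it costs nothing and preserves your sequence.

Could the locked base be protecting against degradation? It could. Exposed ends may be shortened, but a resistant residue might halt that digestion before it removes the one base that matters. Losing Msh2 says nothing about this, so I cannot assume that plain DNA would follow the same dose response. Showing that it did would require both oligos, which defeats the saving when your aim is to characterise the existing one.

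Would I add anything to preserve the silent substitution? Only if your result depended on it. You will fix the plates and count resistant colonies, and resistance requires just the restored start codon. Cells that lose the outer change count equally, so there is no reason to buy protected linkages or to sequence clones.

How much is required? Triplicates of the four doses consume 3 × 10.3 = 30.9 µg, so ask for a single batch with some excess for pipetting.

My choice is your original 25-mer, locked at position 13, ordinary at position 5 and entirely phosphodiester. I would include a mock-transfected well to establish background resistance. I am confident that this suits the measurement, although only the series itself can show where the yield flattens.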